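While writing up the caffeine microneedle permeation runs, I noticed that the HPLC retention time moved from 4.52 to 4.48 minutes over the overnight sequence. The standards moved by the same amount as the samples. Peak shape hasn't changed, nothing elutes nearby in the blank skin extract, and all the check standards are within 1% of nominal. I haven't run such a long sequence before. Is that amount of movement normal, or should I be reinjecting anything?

That amount of movement is normal, and you don't need to reinject anything. A shift of 0.04 minutes is under 1%, and your standards moved with the samples. With unchanged peak shape, a clean blank and check standards within 1%, both identification and quantification are sound.

The likeliest cause is a small overnight change in column temperature or mobile phase composition. For future long runs, use the column oven if you have one, keep the bottles capped and carry on bracketing with standards.

In the write-up, you could say: "Retention time shifted from 4.52 to 4.48 minutes in both standards and samples, with all check standards within 1% of nominal."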